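Established laboratory stocks carry things that nobody chose them for, and experiments take the credit or the blame.

Wheat geneticists locate DNA markers using lines that lack the end of a chromosome arm. A line can, however, retain a piece from near the tip that is too small to see. Markers on that piece are then mapped much too close to the centromere.

Yeast biochemists detect protein contacts by building in a light-activated amino acid. One standard plasmid carries an overlooked transfer RNA gene that reportedly hinders its incorporation, possibly by interfering with the engineered machinery. Real contacts can then go undetected. In both fields, an unlisted passenger looks like a finding.

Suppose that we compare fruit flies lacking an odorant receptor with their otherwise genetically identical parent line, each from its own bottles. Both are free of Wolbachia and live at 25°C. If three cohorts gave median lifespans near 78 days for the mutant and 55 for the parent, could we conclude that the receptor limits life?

That inference treats the parent line as empty of passengers, like the plasmid or the truncated chromosome. Any burden it carries would recur in every cohort and be read as a benefit of the mutation. One candidate is Nora virus, which is common and often symptomless. It probably shortens life enough to create a 30–60% advantage, although the evidence is limited. With healthy flies reaching 70–90 days, 55 is no reassurance.

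Before crediting the receptor, test both stocks by RT-qPCR, treat embryos with 3% bleach for three minutes, rinse twice, and let bacteria return from fresh food. This passenger, unlike the others, is contagious, so avoid feces from untested flies. Retest the descendants, then repeat the comparison, checking each aged cohort for reinfection.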